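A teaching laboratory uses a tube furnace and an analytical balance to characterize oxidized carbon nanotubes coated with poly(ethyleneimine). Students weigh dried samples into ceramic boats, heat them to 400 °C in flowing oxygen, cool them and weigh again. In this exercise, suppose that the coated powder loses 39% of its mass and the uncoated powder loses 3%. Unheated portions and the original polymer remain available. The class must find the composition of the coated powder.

**Question 1. Does subtraction establish that the powder is about 36% polymer?**

No. Subtraction presumes that the tubes are equally stable in both boats. Tubes carrying a polyamine seem to burn along with it, which can inflate the answer two- to threefold. A third boat holding only polymer would also miss this interaction.

**Question 2. What should the class measure instead?**

They should measure nitrogen by elemental analysis in both unheated powders and the same polymer used for coating. Samples must be dry, and the coated powder must be washed clear of unbound polymer and other nitrogen sources. Provided binding does not alter the polymer's composition, its fraction is (N_coated − N_uncoated)/(N_polymer − N_uncoated). Hypothetical values of 4.7% for coated tubes, 0.2% for uncoated tubes and 30.2% for polymer give 4.5/30.0, or 15% polymer and 85% tubes.

**Question 3. What would the furnace result then mean?**

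Polymer and ordinary tube loss explain at most about 18 of the 39 percentage points. The excess suggests early nanotube combustion, although it does not prove it. Subtracting the polymer recovered in the coating liquid and washes from the amount added would check the loading independently.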